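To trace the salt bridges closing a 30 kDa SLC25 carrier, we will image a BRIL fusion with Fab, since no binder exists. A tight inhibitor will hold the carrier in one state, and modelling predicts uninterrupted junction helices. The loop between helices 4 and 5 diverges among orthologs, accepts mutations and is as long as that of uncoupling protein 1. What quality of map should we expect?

Review: Readers will worry about mixed transport states, but the inhibitor deals with those. It does nothing for the coupling between specimen and landmark. However still a specimen is internally, it averages poorly if it pivots against the landmark used to position it. Predicted helices can bend, probably allowing the locked carrier to pivot against BRIL. You may well see its outline and helices without being able to assign any salt bridge.

For side chains, I recommend exploiting the nanobody that recognizes uncoupling protein 1's corresponding loop. Move that segment, some 20 residues, into your carrier with no linkers and unchanged register, along with adjacent supporting and contact residues. Make the nanobody's framework compatible with the universal Fab, NabFab, and add both this Fab and its elbow-stiffening nanobody. Around 3–3.5 Å is attainable, although one precedent cannot guarantee it. Verify transport, inhibitor binding and coelution, then assess pilot data by detail within the carrier.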